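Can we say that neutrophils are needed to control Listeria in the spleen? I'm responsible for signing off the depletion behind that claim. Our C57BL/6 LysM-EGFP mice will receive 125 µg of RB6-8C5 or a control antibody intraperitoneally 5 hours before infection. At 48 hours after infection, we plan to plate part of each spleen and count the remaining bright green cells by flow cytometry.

A quick green count could mistake surviving monocytes for neutrophils that escaped depletion, or conceal monocyte loss that we'd then blame on neutrophils. Brightness distinguishes these cells in uninfected spleens, but fails two days into listeriosis. That count measures myelomonocytic cells together.

I need absolute numbers of each subset in treated and control mice, gated without EGFP using viability, CD11b, Ly6C and Ly6G clone 1A8. Injected RB6-8C5 can mask Ly6G, so I'll also look for surviving CD11b-positive, Ly6C-intermediate cells with high side scatter.

Our 125 µg dose is a workable choice for removing neutrophils, whereas 250 µg removes inflammatory monocytes too. Selectivity still has to be shown in our animals. Depletion also increases bacterial burden by roughly 30- to 1,000-fold, so the remaining cells will be facing a different infection.

I'll approve the words "neutrophil depletion" only if the antibody panel shows that neutrophils are gone and monocytes are spared.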